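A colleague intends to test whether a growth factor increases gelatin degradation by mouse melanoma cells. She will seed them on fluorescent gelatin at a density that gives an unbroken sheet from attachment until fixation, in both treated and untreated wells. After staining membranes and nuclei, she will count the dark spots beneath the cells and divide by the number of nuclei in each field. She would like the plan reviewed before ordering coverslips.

A degraded spot lies either beneath a cell or in uncovered gelatin, and the counts in those two places can change by very different amounts. In sparse cultures of one mouse melanoma line, the spots in open areas can shift far more than those beneath each degrading cell. Under-cell scoring then misses much of the effect, and the open areas need their own count, divided by their area.

This plan has no open areas. The sheet covers the gelatin throughout the assay in both conditions, so every spot is beneath a cell and will be counted. That holds whether a spot was made by the cell above it, by a neighbour that shifted, or by released protease. A distant count would have neither spots nor area to work with.

She can follow her routine as written:

1. Coat all the coverslips from one gelatin batch, and keep one without cells to estimate how many dark flecks come from the coating itself.
2. Seed equal numbers, apply growth factor or vehicle, and fix both groups after the same interval.
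3. Stain membranes and nuclei, choose fields without viewing the gelatin channel, and keep the imaging settings constant.
4. Apply one spot threshold to every image, including those of the blank, and count the spots beneath the sheet.
5. Divide by the nuclei in each field, so that a denser sheet is not mistaken for more active cells.
6. Average the fields within each coverslip, and compare treatments across independent experiments.

The result should be described as spots per cell in a confluent culture. It will show whether the growth factor increases degradation, and she makes no claim about how the protease reaches the gelatin. Live tracking and conditioned medium are therefore unnecessary for her question. The plan is approved without changes.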